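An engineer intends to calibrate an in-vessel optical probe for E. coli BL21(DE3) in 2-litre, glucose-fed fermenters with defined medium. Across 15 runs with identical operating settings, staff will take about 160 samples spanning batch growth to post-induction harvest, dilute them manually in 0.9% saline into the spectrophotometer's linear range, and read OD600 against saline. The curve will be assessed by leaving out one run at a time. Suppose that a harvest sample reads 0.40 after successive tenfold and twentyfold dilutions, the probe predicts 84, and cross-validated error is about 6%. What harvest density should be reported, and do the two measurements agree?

Your two dilutions multiply to 200-fold, so the reading of 0.40 corresponds to an OD600 of 80. The probe is 4 units, or 5%, higher.

I would first consider whether manual handling makes the reference too variable. Dense cultures need thorough mixing, and operators pipette differently. Errors of roughly 1 to 2% per dilution and 1 to 2% in reading combine to about 2 to 4%. They would need to be considerably larger to undermine a curve fitted to 160 samples, and your 6% cross-validated error already includes that scatter, along with differences between runs. A pipetting bias shared by everyone would pass into the calibration unnoticed, but with checked pipettes it should be only a percent or two.

The probe also sees bubbles and undiluted broth, whereas the spectrophotometer sees cells in saline. Those effects do not cancel automatically, and induction can change how cells scatter light. However, the runs share operating settings and the calibration extends through harvest, so reproducible effects are absorbed into the curve, while variable ones show up in the held-out runs. Medium diluted 200-fold contributes negligibly against the saline blank.

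Report a harvest OD600 of about 80 from the offline measurement, with 84 noted as the probe estimate. The two agree, since a 5% gap is ordinary for a method with about 6% prediction error. The calibration is fit for this process on that spectrophotometer's scale, and would need rechecking if you changed aeration, agitation, medium or strain.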